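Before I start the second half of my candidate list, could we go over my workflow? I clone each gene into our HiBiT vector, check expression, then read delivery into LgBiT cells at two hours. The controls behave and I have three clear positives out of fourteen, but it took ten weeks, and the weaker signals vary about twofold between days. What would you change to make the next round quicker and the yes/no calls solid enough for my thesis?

Your workflow is sound, so I'd mainly batch it and standardise the calls.

- Clone all remaining candidates together, or order them synthesised, and check expression by plate-based lytic HiBiT assay, blotting only hits and oddities.
- Use one frozen batch of LgBiT cells, with fixed seeding density, bacterial growth phase and MOI.
- Put your positive control and a non-secreted control on every plate, and pair each candidate with its secretion mutant. Twofold daily drift is ordinary, and within-plate ratios should cancel much of it.
- Run triplicate wells on three days, analysing log ratios with days as replicates.
- Fix your threshold beforehand, for example threefold over the mutant every day.

Retest the first round's weak signals this way, confirm borderline ones with CyaA, and report negatives as "not detected". If yours is a type IV system, treat them as inconclusive until you've tried tagging the other end. CyaA's position can decide delivery even of well-expressed fusions, and HiBiT's might too.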